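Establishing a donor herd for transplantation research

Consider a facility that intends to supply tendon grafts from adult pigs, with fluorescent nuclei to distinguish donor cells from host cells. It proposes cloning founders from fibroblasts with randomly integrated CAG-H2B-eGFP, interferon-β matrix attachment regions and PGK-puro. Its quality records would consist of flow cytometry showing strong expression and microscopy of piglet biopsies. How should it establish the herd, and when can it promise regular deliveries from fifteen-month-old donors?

A delivery schedule based on those records would count animals that may never reach donor age. Pigs carrying this construct can show excellent labeling and then develop hind limb lameness, tremor and ataxia at three to five months, severe enough to require euthanasia. The condition passes to offspring with the construct. Limited histology points to axonal degeneration, but whether the fusion protein, attachment regions or selection cassette is to blame remains unresolved.

The most important decision is therefore the choice of allele. Inserting IRES-H2B-eGFP into the 3′ untranslated region of one copy of ACTB, the beta-actin gene, labels nuclei across tissues and gives fertile pigs that remain free of this condition for at least two years. Cells in culture are roughly half as fluorescent as CAG cells, yet bright enough for live chromosome imaging.

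Construction begins with a circular donor plasmid bearing 1 kb homology arms and no guide target. The insertion must preserve the stop codon and native polyadenylation signal, and it includes none of the CAG, attachment region or PGK-puro elements. Deliver 500 ng of this plasmid and 500 ng of Cas9/guide plasmid into 5 × 10^5 fetal fibroblasts by nucleofection. Collect fluorescent cells by sorting at 96 hours, and grow them at 100 cells per 100 mm dish. Use a colony for nuclear transfer only after PCR demonstrates both junctions and the remaining wild-type allele.

Piglet biopsies are still the right way to confirm uniform nuclear signal. They cannot exclude late illness, so the schedule must also allow founders to mature under observation before the herd grows. Subsequent matings should pair carriers with wild-type pigs, since the safety of homozygotes has not been established.

The facility should build the heterozygous knock-in and commit to deliveries only when it has healthy adult founders, allowing a further gestation and fifteen months for their offspring to reach donor age.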